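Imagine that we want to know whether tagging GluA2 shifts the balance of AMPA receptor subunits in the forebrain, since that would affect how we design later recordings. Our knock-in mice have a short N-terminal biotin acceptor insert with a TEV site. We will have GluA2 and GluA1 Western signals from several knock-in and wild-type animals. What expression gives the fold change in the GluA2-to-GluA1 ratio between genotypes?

Each band intensity is the product of protein loaded, abundance and a detection factor. Dividing GluA2 by GluA1 within a sample cancels loading. Define

Q = (GluA2/GluA1 signal in knock-in) / (GluA2/GluA1 signal in wild type).

GluA1 is untagged, so its detection factor cancels between genotypes. What remains is

Q = true fold change × f,

where f is the signal per molecule of tagged GluA2 relative to native GluA2.

The obvious calculation assumes f = 1. In this line's brain lysates, however, f is below one: tagged GluA2 forms a faint, smeared doublet that becomes one band of wild-type intensity upon cleavage. The reason is unsettled, but the consequence is clear. Untreated samples would suggest a false shift toward GluA1.

To bring f to one, prepare lysates without SDS, heat or iodoacetamide, and incubate aliquots from both genotypes with TEV or vehicle before denaturing. Probe a retained GluA2 epitope. Require a single band near native size, loss of anti-tag signal and an unaltered wild type. Then calculate Q and its confidence interval from the TEV-treated aliquots, and plan the recordings around that value.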